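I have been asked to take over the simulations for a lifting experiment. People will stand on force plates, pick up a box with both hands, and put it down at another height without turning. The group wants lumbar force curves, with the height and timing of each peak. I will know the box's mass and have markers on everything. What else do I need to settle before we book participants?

I need to decide where my hand forces come from. I could use F = −(m/2)(a − g) for each hand, with box mass m, hand acceleration a and gravity vector g. That serves well through the middle half of handling. At pickup and placement, though, it makes most lumbar peaks up to about a quarter too large and pushes them towards the ends of the phase. A low-shelf pickup might come out right, but I owe the group every peak. Welding the box to the hands would do no better.

So I want six-axis load cells in the handles. I will transform their forces, moments and application points into lab coordinates, apply those, and leave the box's mass out.

Other labs' results are mixed, so I should see how our setup behaves. On a few trials I will run the formula too, and plot the vertical pelvis residual, the model's artificial balancing force, beside L5/S1 force. Anything above 5% of peak net external force at a peak sends me to the handle-based result for comparison. I will request the load cells before booking anyone.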